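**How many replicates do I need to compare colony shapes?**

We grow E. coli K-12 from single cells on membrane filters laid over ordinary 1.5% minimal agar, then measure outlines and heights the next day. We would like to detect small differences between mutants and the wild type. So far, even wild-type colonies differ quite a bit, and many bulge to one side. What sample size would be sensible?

Most people would first add replicates, trusting hard agar to hold the cells still. But your cells sit on the membrane, where flagella can still move them, making colonies uneven and blurring small differences. Delete the flagellin gene, *fliC*, build every mutant in that parent, and use it as your control. Leave *flu* and *fimA* alone, since removing these adhesins is unnecessary and could change shape. The improvement has not been quantified, so check symmetry and replicate agreement at 24 hours before choosing a sample size. Skip the deletion if your question concerns flagella-dependent architecture.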